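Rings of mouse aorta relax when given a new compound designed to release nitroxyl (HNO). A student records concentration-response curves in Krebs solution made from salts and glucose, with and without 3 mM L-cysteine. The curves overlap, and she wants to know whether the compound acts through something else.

Repeat with EDTA throughout (about 26 µM), testing the known HNO donor Angeli's salt alongside. Curves separate only if cysteine intercepts the relaxant. Trace copper may convert HNO to nitric oxide, which escapes cysteine, so overlap can arise with or without HNO. That mechanism is unproven, but in healthy rat mesenteric arteries cysteine can miss even Angeli's salt until EDTA is included. Your control checks this for mouse aorta. Once it is inhibited, overlap argues against extracellular HNO, while a rightward shift or lower maximum supports HNO without proving it.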